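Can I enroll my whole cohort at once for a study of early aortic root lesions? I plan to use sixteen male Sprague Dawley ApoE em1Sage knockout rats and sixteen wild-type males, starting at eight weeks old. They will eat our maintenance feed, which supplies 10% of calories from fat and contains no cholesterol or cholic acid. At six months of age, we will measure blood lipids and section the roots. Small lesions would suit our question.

Early deaths in this model depend on two things coming together: absent or defective ApoE, the protein that clears blood lipids, and a Paigen diet. Young males of your knockout line die within roughly two weeks on the version containing 21.2% fat, 1.25% cholesterol and 0.5% cholic acid. Labs differ in what they see, so people planning to use that feed should first check survival in their own animals.

Your rats have the genotype, but they will be eating a normal diet. Whichever ingredient makes the Paigen recipe dangerous, your feed has neither the high fat nor the two additives. It avoids those deaths, and you need no survival pilot.

It also fits your question. At six months, male knockouts of this line on normal feed have high blood lipids and mild aortic root lesions, with no obvious plaque along the aorta. The root is therefore the right place to section.

Enroll all thirty-two together, give them routine care and collect the tissue as scheduled.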